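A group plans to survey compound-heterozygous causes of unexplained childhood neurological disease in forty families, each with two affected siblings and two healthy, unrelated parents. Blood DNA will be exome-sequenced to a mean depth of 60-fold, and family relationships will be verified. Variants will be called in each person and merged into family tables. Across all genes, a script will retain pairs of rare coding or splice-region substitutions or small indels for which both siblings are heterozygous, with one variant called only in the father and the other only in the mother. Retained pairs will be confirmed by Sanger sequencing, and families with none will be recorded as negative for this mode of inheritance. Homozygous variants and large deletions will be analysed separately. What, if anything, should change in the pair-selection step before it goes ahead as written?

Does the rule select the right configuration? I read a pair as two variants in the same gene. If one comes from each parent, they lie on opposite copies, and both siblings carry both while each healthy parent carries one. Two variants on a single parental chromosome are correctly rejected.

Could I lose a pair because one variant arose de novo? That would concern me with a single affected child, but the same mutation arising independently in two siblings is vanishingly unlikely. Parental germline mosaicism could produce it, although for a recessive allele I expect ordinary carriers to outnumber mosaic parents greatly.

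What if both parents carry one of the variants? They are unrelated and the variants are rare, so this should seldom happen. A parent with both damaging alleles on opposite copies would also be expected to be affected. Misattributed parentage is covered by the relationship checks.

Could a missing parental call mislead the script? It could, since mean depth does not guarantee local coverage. Nor does coverage guarantee a correct call, since misaligned reads could leave a carrier labelled homozygous reference. What would I see then? Both children would have two variants, one of them apparently from nobody. I have just argued that a shared new mutation is rare, so I should suspect a calling error in the parent or the children. The script would silently drop the pair without asking which.

Would Sanger sequencing save it? No, because only retained pairs are tested. One parental error would make the family negative with both causal alleles already detected in both patients.

So I would select on the siblings alone, keeping all genes where they share two or more rare heterozygous variants, and only then label each variant's parental origin. Clear biparental pairs get priority, and pairs demonstrably on one parental chromosome can go. For a variant assigned to neither parent, I would open all four alignments, even if the parents have confident reference calls, and settle credible candidates by Sanger sequencing of the whole family.

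I cannot tell how many diagnoses this will recover, perhaps none here. I am confident that a longer review list is worth it to prevent these avoidable false negatives.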